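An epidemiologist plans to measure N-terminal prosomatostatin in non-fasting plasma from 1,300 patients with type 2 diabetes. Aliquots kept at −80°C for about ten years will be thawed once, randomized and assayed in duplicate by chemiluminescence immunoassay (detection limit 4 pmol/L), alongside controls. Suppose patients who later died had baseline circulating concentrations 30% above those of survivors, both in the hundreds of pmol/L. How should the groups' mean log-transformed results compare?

Let's start with what the assay sees. It measures the N-terminal fragment of the precursor, which is used because it is far more stable than mature somatostatin, a peptide that disappears within minutes. At hundreds of pmol/L, we are at least 25 times above the detection limit, so low values won't be cut off.

We should ask whether ten years of storage and a thaw could degrade or aggregate the fragment. At −80°C proteolysis is essentially halted, and one thaw is mild treatment for a small, dilute peptide in protein-rich plasma. Suppose we lost 10% anyway. Multiplying every result by 0.9 shifts both mean logs equally and leaves their difference intact. To erase the contrast, samples from patients who later died would have to lose about 23% more of their signal than survivors' samples. With common storage and handling, we have no good reason to expect that, and randomization keeps assay drift from lining up with outcome.

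We might also wonder about non-fasting sampling, since meals stimulate somatostatin secretion. That could add scatter, but the 30% difference is already specified in the circulating concentrations, and the assay should report it whatever its cause. Meal timing, like age and kidney function, matters when we later ask whether the marker predicts death independently.

So we expect the patients who died to have the higher mean log result, by about ln(1.30) = 0.26 in natural logs, or 0.11 in base ten. This takes the 30% as a proportional shift in the distribution, so that back-transforming gives a geometric mean ratio of about 1.3. The planned measurement should recover that difference.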